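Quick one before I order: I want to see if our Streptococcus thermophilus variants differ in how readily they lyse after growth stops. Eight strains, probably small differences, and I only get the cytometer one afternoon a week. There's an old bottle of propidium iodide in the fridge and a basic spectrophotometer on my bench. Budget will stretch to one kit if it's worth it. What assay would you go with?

I'd measure release of the intracellular peptidase PepX, with OD600 alongside. Skip the kit and buy the substrate, Gly-Pro-p-nitroanilide. It reads at 405 nm on your spectrophotometer, and enzyme appearing against a low background shows small differences better than a slight fall in turbidity.

1. Grow all eight strains in M17 with 1% lactose at 42 °C, with at least three independent cultures on different days. Record the final pH, since acidity affects both lysis and enzyme survival.
2. Sample when each strain stops growing, then about 4, 24 and 48 hours later. Read the OD, diluting to below 0.6, then spin 1 mL and keep the supernatant.
3. Bead-beat or sonicate a whole-culture sample from the first time point until activity stops rising. This gives each strain's total, so differences in enzyme content don't pass for lysis.
4. Mix 100 µL of sample with 900 µL of 0.5 mM substrate in 100 mM Tris, pH 7.5, at 37 °C. Take the linear rate over 10 to 30 minutes, longer for weak samples, against a medium blank.
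5. Compare strains by the percentage of total activity released.

Pilot two strains first, and incubate some lysate in spent medium to check that PepX survives. If it fades, or release is very low, wash early stationary cells and follow them in 50 mM sodium phosphate, pH 6.5 to 7, starting at OD 0.6. OD loss in that buffer is also the cheapest screen if the differences prove large.

Use your cytometer afternoon to check the extremes if you also care about membrane damage. It makes a poor main assay because chains count as single events, fully lysed cells disappear, and propidium iodide stains permeable cells whether or not they have lysed. Your old bottle is probably fine if it was kept dark and stains heat-killed cells brightly. A SYTO 9 and propidium iodide kit is only worth buying if that becomes your main question.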